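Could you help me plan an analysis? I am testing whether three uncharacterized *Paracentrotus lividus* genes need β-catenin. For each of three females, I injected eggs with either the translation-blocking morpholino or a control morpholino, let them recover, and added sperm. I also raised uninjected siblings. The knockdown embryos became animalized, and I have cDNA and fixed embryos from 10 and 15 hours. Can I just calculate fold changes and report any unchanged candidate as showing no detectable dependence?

Yes, you can. That reading becomes unsafe when the morpholino arrives after fertilization. In your species, some 20 minutes of β-catenin translation can activate skeletogenic genes to about control levels even though the embryos end up animalized. Your morpholino was in the eggs before the sperm was added, so that early burst was covered and the standard analysis applies.

1. Check primer efficiencies, melt curves, and the controls lacking template or reverse transcriptase. Choose reference genes that stay stable across your treatments.

2. Average the technical replicates. For each sample, calculate ΔCt = Ct(target) − Ct(reference).

3. Within each female and stage, calculate ΔΔCt = ΔCt(knockdown) − ΔCt(control morpholino). If amplification is close to doubling each cycle, relative expression is 2^(−ΔΔCt).

4. Compare the control morpholino group with the uninjected group to check that injection itself has not shifted expression.

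5. Run *alx1*, *tbr*, *foxA* and *gcm* as positive controls. All should fall strongly with an effective knockdown on your schedule.

6. Treat each female as one biological replicate. Summarize the mean and uncertainty on the ΔΔCt scale, and keep the two stages separate. A consistent drop of more than twofold supports dependence, though it does not establish direct regulation.

7. Use your fixed embryos for in situ hybridization of the candidates. Whole-embryo measurements can conceal a change in where a gene is expressed.

If a candidate stays within twofold and keeps its pattern while the positive controls fall, report that it shows no detectable dependence on newly translated β-catenin at those stages. State your threshold, because smaller effects remain possible. You do not need another round of injections or a timed series to answer this question, so go ahead with the material you have.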